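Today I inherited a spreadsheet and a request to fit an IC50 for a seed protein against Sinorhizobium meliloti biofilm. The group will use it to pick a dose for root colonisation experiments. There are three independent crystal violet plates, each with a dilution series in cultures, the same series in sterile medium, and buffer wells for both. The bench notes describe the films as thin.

My instinct is to subtract the sterile series dose by dose. But that assumes the protein contributes the same stain with and without cells, and it may contribute much less in cultures. If sterile staining rises with dose, I could turn a flat response into a convincing inhibition curve and hand over a meaningless IC50.

So I'll plot both series raw. Wherever sterile wells clearly outstain their cultures, they cannot be the background, and clipping negatives would only hide that. Lower sterile readings wouldn't prove additivity either. I also need untreated cultures clearly above sterile buffer.

I'll blank every culture against sterile buffer. For each dose and plate, I'll calculate D as treated minus untreated culture, and separately report I as sterile protein minus sterile buffer. Assuming somewhere between none and all of I persists, the effect sits between D − I and D, give or take sampling error.

I'll fit an IC50 only if the commonly blanked cultures reproducibly fall through half the control signal, noting that residual interference could shift it. If they stay flat, I'll report no detectable staining change and request counts of attached cells before anyone picks a dose.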